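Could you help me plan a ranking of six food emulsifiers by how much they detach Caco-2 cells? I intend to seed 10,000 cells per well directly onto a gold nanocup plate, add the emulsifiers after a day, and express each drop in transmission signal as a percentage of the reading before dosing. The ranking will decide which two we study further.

Your percentages need a strong starting signal. Caco-2 cells give sparse signals at 10,000 per well, and attach and signal better on polyethyleneimine (PEI) than on bare gold. Coat wells and blanks with 50 µL of 100 µg/mL PEI for two hours at 37°C, rinse away toxic free polymer twice with sterile water, and seed 20,000 cells. Labs get differing results, so first confirm higher signal and coverage than on bare gold, with good viability. Whether PEI alters treatment responses is unsettled, so run each emulsifier in uncoated wells too, and advance those that rank high on both surfaces.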